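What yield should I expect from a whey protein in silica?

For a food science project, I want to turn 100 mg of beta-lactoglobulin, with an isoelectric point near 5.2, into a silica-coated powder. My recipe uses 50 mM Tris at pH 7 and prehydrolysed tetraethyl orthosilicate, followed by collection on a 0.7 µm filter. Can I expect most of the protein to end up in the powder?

Measure how much protein stays in the liquid in a small test before using the full 100 mg. Your yield cannot be predicted from the isoelectric point, but a low one is a warning. The acidic antigen Ag85b gives practically no filterable powder in Tris, even when attached to a basic domain, yet is almost fully captured in 50 mM glycine at pH 7.4. Weak attraction to negatively charged silica may explain the failure, and your whey protein may or may not share it.

Try both buffers in duplicate, using 1 mL at 1 mg/mL and including blanks without protein. Add your precursor at 1:50 and check the pH. After an hour, centrifuge at 14,500 × g and wash with 200 µL of water. Assay the supernatant and wash against standards in matching buffers, then subtract their protein from the input.

Don't trust a bigger pellet from adding magnesium, which can increase precipitate while leaving most protein behind.

Stay with Tris if it captures your protein and releases it intact. Otherwise, if glycine works, confirm that your filter retains the particles and scale up in glycine at the same reaction pH.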